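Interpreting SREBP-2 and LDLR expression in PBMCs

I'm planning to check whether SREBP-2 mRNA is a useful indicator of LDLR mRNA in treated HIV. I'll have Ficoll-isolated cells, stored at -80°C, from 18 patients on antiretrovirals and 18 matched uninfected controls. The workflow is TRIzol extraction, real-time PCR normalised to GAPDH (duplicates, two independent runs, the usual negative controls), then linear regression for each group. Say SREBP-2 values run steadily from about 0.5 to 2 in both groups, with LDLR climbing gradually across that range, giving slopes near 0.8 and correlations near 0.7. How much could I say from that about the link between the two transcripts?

Let's draw the two scatterplots, each with 18 points spread over a fourfold range of SREBP-2 and LDLR rising alongside. With so few people, we should ask whether one unusual donor could be setting the slope. That would take a point far from an otherwise shapeless cloud. Here the values fill the range, the climb is gradual, and a separate group shows the same pattern. Dropping one donor might shift the correlation a little, but would hardly erase or reverse it.

Next we notice that both axes are divided by GAPDH, so variation in GAPDH alone moves points along the diagonal. How much would we need? Our fourfold range spans two PCR cycles, giving a standard deviation of roughly 0.6 cycles. To create a correlation of 0.7 from unrelated transcripts, GAPDH would need to vary independently by roughly 0.5 cycles, accounting for most of that spread. Technical error after averaging duplicates and runs is probably nearer 0.1 to 0.2. Real differences in GAPDH between donors could add more, and a second reference gene would measure that. Still, SREBP-2 protein activates both LDLR and its own gene, so we have good reason to expect true covariation. Some inflation is more likely than a wholly artificial relationship.

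So we could say that the two GAPDH-normalised transcripts are positively and fairly strongly associated in PBMCs from both treated patients and controls. LDLR rises about 0.8 relative units per unit of SREBP-2, which accounts for about half its variance. With 18 people, the 95% interval for each correlation is roughly 0.35 to 0.88, making SREBP-2 mRNA a useful rough indicator but an imprecise predictor for an individual. We see no sign that treated HIV disrupts the link, although a modest difference in slopes could go undetected. The correlation itself would not establish causation or measure SREBP-2 protein activation.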